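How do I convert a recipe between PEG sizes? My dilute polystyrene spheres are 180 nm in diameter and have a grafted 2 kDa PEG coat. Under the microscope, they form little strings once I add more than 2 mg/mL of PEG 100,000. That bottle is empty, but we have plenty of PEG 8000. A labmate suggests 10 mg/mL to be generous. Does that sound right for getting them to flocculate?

Expect to need about 80–100 mg/mL. For this kind of coated sphere, a sensible first estimate is 40–50 times the PEG 100,000 onset, by mass, with no additional correction for chain length.

Your labmate's figure looks generous because the hard-sphere depletion formula predicts only a 1.5-fold increase. That formula ignores the soft coat. Small coils may slip into it, and its repulsion may hide their short-ranged attraction, although that explanation remains untested.

Dissolve PEG 8000 at 300 mg/mL so that equal-volume mixing can reach 150 mg/mL. Keeping your usual final bead concentration, try 0, 40, 60, 80, 100, 125 and 150 mg/mL at about 20 °C. Add intermediate points around the first tube that responds, or go higher if none does.

Do not wait for strings this time. Short chains tend to produce fast bulk separation, so look at the bottom of the tube. Then dilute below onset to check that the sediment redisperses.

The multiplier is not well established, so treat it as a way to place your series and trust your own tubes for the final number.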